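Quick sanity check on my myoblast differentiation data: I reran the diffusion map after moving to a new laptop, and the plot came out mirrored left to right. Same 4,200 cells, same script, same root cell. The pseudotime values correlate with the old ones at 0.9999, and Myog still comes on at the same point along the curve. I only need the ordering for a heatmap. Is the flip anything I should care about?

No, the flip is harmless, and you can go ahead with the heatmap. Diffusion components are eigenvectors, and the sign of an eigenvector is arbitrary. A different linear algebra library or package version on the new laptop can return the same component multiplied by minus one, which mirrors the plot while leaving the distances between cells unchanged.

Pseudotime is measured from your root cell, so it doesn't depend on which way the axis points. Your correlation of positive 0.9999 and the unchanged Myog onset confirm that the ordering has been preserved. The tiny remaining difference is consistent with numerical or approximate neighbour search differences. A few nearly tied cells may swap places, which won't change how the heatmap reads.

If you want the plot to match earlier figures, multiply the horizontal component by minus one before plotting and leave the pseudotime as it is. To keep it consistent on any machine, have the script flip that component whenever the root cell lies to the right of the median. Save the pseudotime values with their cell barcodes, and you can redraw the heatmap later without rerunning the map.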